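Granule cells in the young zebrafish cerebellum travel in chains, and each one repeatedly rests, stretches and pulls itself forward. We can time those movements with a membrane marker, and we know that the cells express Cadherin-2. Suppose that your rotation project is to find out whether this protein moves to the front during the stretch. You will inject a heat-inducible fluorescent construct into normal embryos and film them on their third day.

Which parts of the cadherin should you keep? Overexpress all of it, and migration can stop. Most people then remove adhesion and save the tail, but that resembles a dominant negative, which leaves cells polarized yet stationary, probably by soaking up catenins. You must take out EC2 through EC4 and also put the fluorescent protein in place of the tail, just beyond the charged membrane anchor. This molecule still associates and colocalizes with full-length cadherin, and brightly labeled neurons travel on. The evidence is modest, so compare yours with their unlabeled neighbors.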